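Dear student,

A microbiologist would naturally expect the brownest culture to hold the most pigment precursor. With the bacterial pigment pyomelanin, however, the precursor can be plentiful when colour first shows and almost gone later, probably because it oxidises quickly. An outcome can keep building after the step responsible has faded. That brings me to your plan.

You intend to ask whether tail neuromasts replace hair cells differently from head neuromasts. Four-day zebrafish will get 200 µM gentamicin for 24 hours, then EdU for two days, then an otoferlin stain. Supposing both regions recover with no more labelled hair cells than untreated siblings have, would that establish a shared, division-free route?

You would begin watching a day after setting things in motion, when a transient step may be over. Your returning hair cells are the deepening brown, and DNA synthesis is the vanished precursor. You could dismiss division in both regions and overlook a real difference between them.

So it would not. Although the evidence is slight, starting EdU after such an exposure can conceal the whole regenerative rise, probably because replication has already happened. Please add 500 µM EdU alongside the gentamicin, and give control siblings EdU alone. Because this label persists, you needn't harvest early as the microbiologist must. Allow 48 hours in plain medium, then fix and compare regions.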